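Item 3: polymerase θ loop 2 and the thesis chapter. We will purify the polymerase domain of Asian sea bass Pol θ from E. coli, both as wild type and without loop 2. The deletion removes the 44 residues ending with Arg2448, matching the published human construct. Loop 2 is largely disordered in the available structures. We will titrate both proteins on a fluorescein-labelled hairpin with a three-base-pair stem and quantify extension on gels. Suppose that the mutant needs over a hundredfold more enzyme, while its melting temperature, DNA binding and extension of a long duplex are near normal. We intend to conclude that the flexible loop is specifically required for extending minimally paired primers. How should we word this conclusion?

We should ask what else could leave us with an enzyme that handles a long duplex but fails on three base pairs. General misfolding is unlikely given the normal melting temperature, and a mostly inactive preparation should also have shown up in long-duplex extension. The fluorescein and the hairpin's tendency to fray are the same for both proteins. A hundredfold shift is also far beyond plausible errors in concentration or gel quantification, so we can trust that the defect is real and selective.

What we removed is less clear-cut. The loop is largely disordered, but that does not tell us that all 44 residues are, and the deletion includes Arg2448 at its very edge, where the chain returns to the folded polymerase. An arginine there could grip a primer phosphate. Losing one such contact might cost little on a long duplex, which has many others and stays paired by itself, yet be crippling when the enzyme must hold three base pairs together. That would give exactly our result with no contribution from the flexible part.

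Do our controls exclude this? Melting temperature would hardly register a surface arginine, and overall DNA binding can stay normal while the primer end is poorly positioned. Matching the human construct makes the results comparable, but it would also carry over any ambiguity in that boundary. We would need to put the arginine back to separate the explanations: recovered activity would implicate the junction, while a persistent defect would strengthen the case for the loop.

We should write: "Deleting the 44-residue segment comprising loop 2 and ending with Arg2448 selectively impairs extension of a minimally paired primer; the contributions of the flexible loop and this boundary arginine remain unresolved." We can be confident of the selective defect, but there is a real risk that losing Arg2448 explains it. We should credit the flexible loop only after a deletion retaining Arg2448 shows the same defect.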